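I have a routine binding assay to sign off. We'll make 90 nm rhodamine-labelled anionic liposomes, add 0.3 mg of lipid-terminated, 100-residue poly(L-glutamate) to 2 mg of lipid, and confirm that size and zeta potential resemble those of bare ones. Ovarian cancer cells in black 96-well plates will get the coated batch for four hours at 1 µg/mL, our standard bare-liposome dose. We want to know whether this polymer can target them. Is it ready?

The plan lets one way of attaching a polymer speak for the polymer itself. But a chain lying along a surface can probably offer many contacts at once, while a thicket of chains rooted by their ends probably holds water and fends cells off. If the underlying particle binds cells already, the coated version can do worse than no coating, and matching size and charge won't reveal that.

Our ratio works out at 0.15 by weight, about as dense as this graft gets. I'd expect weak wells, which we would read as a useless polymer. In one ovarian cancer line, such liposomes associate around ten times less than bare ones, whereas poly(L-glutamate) adsorbed on poly(L-arginine) gives around ten times more. I can't make that a rule about anchors, since lipid-linked hyaluronan can increase uptake by CD44-rich liver cancer cells.

So it isn't ready. Grafting may turn our targeting polymer into a shield, and each format needs comparing with bare particles in our own line. I'll add bare and layered liposomes at 1 µg/mL, include untreated wells, and run the grafted batch at 1, 3, 10 and 20 µg/mL. I'll subtract the untreated reading, adjust for each batch's brightness, and compare signal per dose where the response is linear. If the graft falls below bare and the layered batch rises above it, I'll attribute the weak binding to the attachment format and take the layered particles forward.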